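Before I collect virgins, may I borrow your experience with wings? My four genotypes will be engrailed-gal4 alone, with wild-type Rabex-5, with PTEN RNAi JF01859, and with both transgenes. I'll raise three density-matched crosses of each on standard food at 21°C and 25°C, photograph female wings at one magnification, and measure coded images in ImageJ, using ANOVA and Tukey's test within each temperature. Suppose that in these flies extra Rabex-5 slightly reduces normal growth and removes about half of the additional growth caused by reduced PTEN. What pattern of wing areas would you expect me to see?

Let's start with why wing area works as a growth measurement. An ordinary wing is a flat sheet with a clear outline, so its photograph captures nearly all its area. Engrailed-gal4 drives expression only in the posterior compartment, and we should ask whether uneven growth could buckle that sheet. To erase the difference between PTEN knockdown and partial rescue, folds would have to hide about half the overgrowth. Both wing surfaces enlarge together here, and moderate posterior overgrowth should still mount flat. The largely unchanged anterior will dilute percentage differences in total area without changing their order.

Next, could the hairpin's off-target effects or genetic background mislead us? They would have to rival the PTEN effect to upset the pattern. Enlargement is just what increased PI3K signalling should produce, and we are already supposing that Rabex-5 suppresses that growth, so this is an unlikely source of surprise. Sharing Gal4 between two transgenes could also weaken knockdown, but one extra UAS construct with a strong driver is unlikely to shift things much.

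So we expect PTEN RNAi alone to give the largest wings, followed by both transgenes, then driver alone, with Rabex-5 alone slightly smaller. Purely for illustration, if the control is 100 and PTEN RNAi is 120, the combination would be about 110 and Rabex-5 alone about 97. The differences should lie mainly in the posterior compartment, so measuring behind vein L4 as a proxy will sharpen them. We expect the same order at both temperatures, probably with wider proportional gaps at 25°C, where Gal4 is more active, and larger baseline wings at 21°C.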